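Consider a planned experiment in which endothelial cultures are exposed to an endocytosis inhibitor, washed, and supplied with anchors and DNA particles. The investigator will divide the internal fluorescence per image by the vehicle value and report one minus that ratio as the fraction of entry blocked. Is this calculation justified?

The drug reaches these cells before the particles attach, which can lower surface signal as well as uptake, even with anchors. The cause is unknown, so the derivation must let cell number, size and binding all vary.

Write internal fluorescence per image as I = N × A × u, where N is cell count, A is mean cell area and u is internal signal per area. Uptake depends on binding, so write u = f(s), using surface signal per area, s, as our measure of binding. With d for drug and v for vehicle, the proposed ratio becomes:

Id/Iv = (Nd/Nv) × (Ad/Av) × fd(sd)/fv(sv).

This can fall even when fd and fv are identical, meaning that entry is unimpaired. We must therefore count nuclei, measure areas and stain surface particles separately.

If N or A drops, repeat with milder treatment. If healthy cells maintain or increase s, interpret uptake normally. If s drops, first try titrating particles or anchors on vehicle cells until sv = sd. Then calculate 1 − ud/uv at that match. Attribute only this shortfall to impaired entry, and assign no pathway if there is none.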